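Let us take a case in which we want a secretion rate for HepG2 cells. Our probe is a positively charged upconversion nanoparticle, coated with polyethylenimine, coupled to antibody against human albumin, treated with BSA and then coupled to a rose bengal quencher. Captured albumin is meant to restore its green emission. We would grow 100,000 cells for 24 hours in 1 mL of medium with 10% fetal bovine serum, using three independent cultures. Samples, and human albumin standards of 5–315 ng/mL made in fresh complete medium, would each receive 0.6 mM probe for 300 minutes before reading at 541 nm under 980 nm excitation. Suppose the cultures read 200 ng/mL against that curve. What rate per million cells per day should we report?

Let's follow the albumin from the cells to the number. HepG2 cells secrete it into 1 mL of medium, where it accumulates for 24 hours. Some remains inside the cells, but that does not belong in a secretion rate. A little could be taken up again or stick to the plastic, but albumin is stable over a day, and serum protein vastly outcompetes it for those routes. We should recover nearly all of it.

Now it meets the probe. Could bovine albumin or other serum proteins switch the probe on, or cover the antibody? The particle is cationic, and 10% serum supplies roughly 2 mg/mL of bovine albumin, about ten thousand times our target, so some will certainly adsorb. But our standards contain the same serum and get the same probe dose and 300 minutes. Any background or blocking is already in the curve. Severe interference would flatten that curve visibly. To bias a working curve, the cells would have to change the competing protein pool substantially, and 100,000 cells add only roughly micrograms to milligrams.

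Then the green light has to get out. If the medium contains phenol red, its absorption at 541 nm depends on pH, so spent and fresh medium could differ. So few cells should acidify 1 mL of buffered medium only slightly in a day, and with samples and standards equilibrated together we expect a small effect.

Finally, 200 ng/mL lies within our standards, and multiplying by 1 mL gives 200 ng. Dividing by 0.1 million cells and one day, we should report 2 µg of albumin per million cells per day. We should state that this is per cell seeded, since growth during the day would make the rate per average cell present modestly lower.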